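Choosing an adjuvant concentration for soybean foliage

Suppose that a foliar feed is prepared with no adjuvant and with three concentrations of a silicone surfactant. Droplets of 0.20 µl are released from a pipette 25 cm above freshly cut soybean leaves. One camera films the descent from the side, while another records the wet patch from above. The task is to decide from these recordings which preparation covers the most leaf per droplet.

Base the decision on the wet patch itself. Trace its area A at a fixed time after spreading has ended, and order the preparations by mean area. Equal volumes and release heights make these areas directly comparable. Tabulate the improvement between successive concentrations, as it may level off.

The traditional index, spread diameter divided by diameter in flight, is unsafe here. Surfactant droplets may leave a pipette with air inside, particularly at higher concentrations. This raises the divisor without supplying any liquid, so the preparation that covers most can appear to spread least. Where a dimensionless index is required, calculate the divisor from the dose: Dₗ = (6V/π)^(1/3), or 0.726 mm for 0.20 µl. Then report √(4A/π)/Dₗ.

How widely bubbles occur is not well established. Search the side views for them, and mark droplets that exceed Dₗ by more than the variation among adjuvant-free controls. Confirm that the order holds among droplets without bubbles, because a bursting film can wet additional surface. Retention and field performance require separate tests.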